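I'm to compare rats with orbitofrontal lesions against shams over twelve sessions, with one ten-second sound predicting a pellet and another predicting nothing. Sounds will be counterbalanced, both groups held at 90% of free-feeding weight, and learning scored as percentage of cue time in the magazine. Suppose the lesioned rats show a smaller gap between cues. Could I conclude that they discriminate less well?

Unequal food restriction is the obvious objection, but both groups have the same weight target. What bothers me more is that one readout stands for something that can take several forms. Whatever appears in a form the readout doesn't recognise gets counted as missing. Microscopists meet this when a membrane dye fills very thin cell protrusions poorly, possibly because it favours certain membranes, and so shortchanges the cells that grow them.

My readout recognises waiting. A rat that answers the rewarded sound with brief visits, or just arrives sooner, would score low. If the lesion encourages those habits, which is possible but unproven, I'd mistake a new style for a deficit.

Even identically trained rats differ in which measure shows their learning, so time alone can't support the claim. I'll report entries, time and reversed latency (cue duration minus first-entry latency). Within each rat, I'll z-score each across trials, pooling cues and sessions, and fit a first principal component, oriented toward approach. A group difference confined to raw measures would suggest style. I'll argue for a deficit only if the smaller cue gap persists in the component scores.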